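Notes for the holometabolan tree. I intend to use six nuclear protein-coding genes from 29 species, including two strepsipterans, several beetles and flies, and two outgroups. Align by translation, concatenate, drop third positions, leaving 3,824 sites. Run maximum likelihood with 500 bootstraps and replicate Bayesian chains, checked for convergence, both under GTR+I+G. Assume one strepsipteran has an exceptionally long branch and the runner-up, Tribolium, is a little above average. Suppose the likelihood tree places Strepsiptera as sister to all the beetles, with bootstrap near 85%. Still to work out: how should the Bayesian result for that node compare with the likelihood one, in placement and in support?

I first ask what GTR+I+G relies on: broadly stable base composition and site rates across lineages, with enough unsaturated change to correct for multiple hits. Nuclear coding genes without third positions fit that reasonably well, although an exceptionally fast strepsipteran strains it.

Could long-branch attraction be producing the grouping? If it dominated, I'd expect Strepsiptera to be drawn towards Tribolium specifically, perhaps inside the beetles. Instead it sits outside all of them. Tribolium is only slightly long, the other beetles break up that lineage, and the second strepsipteran subdivides its own. Attraction therefore seems an unlikely explanation. Any remaining model bias would also affect both analyses, so it gives me no reason to expect disagreement.

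With identical data, the same model and 3,824 sites, converged chains should favour what likelihood favours. The support scales differ, however: bootstrapping measures stability under resampling, while posteriors condition on this alignment and model, and usually run higher.

I expect the Bayesian tree also to place Strepsiptera as sister to all Coleoptera, with a posterior of roughly 0.98–1.00 against the 85% bootstrap. I'd report both, treating their agreement as consistency under one model rather than independent confirmation.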